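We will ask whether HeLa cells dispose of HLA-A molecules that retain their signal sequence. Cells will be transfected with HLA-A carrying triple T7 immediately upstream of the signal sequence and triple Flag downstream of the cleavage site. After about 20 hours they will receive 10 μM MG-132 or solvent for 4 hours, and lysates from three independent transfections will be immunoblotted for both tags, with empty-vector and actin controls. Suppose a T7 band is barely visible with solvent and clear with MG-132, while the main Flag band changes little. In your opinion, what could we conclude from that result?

Your tags separate two populations. Signal cleavage removes T7 from the heavy chain, so T7 at heavy-chain size marks molecules that kept the signal sequence, while Flag reports both forms and should be dominated by the processed one. The released T7-tagged peptide would be only several kilodaltons, so it is easily distinguished on the gel.

MG-132 could raise expression from the plasmid, increasing the precursor without stabilising it. A short-lived species would show this sooner than the accumulated Flag pool, so the steady Flag band is only partial reassurance. Still, going from barely visible to clear would need a severalfold rise in synthesis or targeting failure within four hours, and blocked degradation is the likelier cause. MG-132 also inhibits some other proteases, but an uncleaved, probably mislocalised membrane protein is a typical proteasome substrate.

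The triple T7 extension and overexpression may also increase the fraction that escapes targeting or cleavage. That limits what you can say about how often native HLA-A does this, but not whether cells dispose of such molecules once they arise.

Provided the T7 band runs at about full-length size, I would conclude that a minor pool of your HLA-A retains its signal sequence and is normally removed quickly, most likely by the proteasome, while the processed bulk is comparatively stable over four hours. The blot does not show whether that pool ever entered the ER. A cycloheximide chase with and without inhibitor would confirm the turnover directly.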